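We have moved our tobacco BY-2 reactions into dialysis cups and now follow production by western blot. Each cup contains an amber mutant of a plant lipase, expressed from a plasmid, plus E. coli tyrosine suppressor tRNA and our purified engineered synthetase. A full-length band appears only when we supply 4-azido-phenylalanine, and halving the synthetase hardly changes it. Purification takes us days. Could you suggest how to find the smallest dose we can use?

First find out whether the dose matters at all. BY-2 lysate can apparently attach this azide to your tRNA by itself, so an unchanged band could mean surplus enzyme, dead enzyme or activity hidden by the host. That explanation rests on sparse fluorescence data, so check it in your cups.

1. Run a replicated series at 0, 1, 2.5 and 5 µM synthetase. The zero cup matters most, and must have the same tRNA and analogue, including in the feed.

2. Add cups without analogue, without template and with wild-type lipase template.

3. Quantify full-length bands within the blot's linear range and subtract the template-free background. At each dose, calculate (band − zero-enzyme band)/wild-type band.

4. Choose the lowest dose giving adequate yield and a repeatable increase over zero. If all cups approach wild type, repeat with less analogue or tRNA before judging the enzyme.

5. Check the product by mass spectrometry, which identifies the residue but cannot say what loaded it.

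If zero enzyme gives enough lipase, modified only at the intended position, you may not need the purification.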